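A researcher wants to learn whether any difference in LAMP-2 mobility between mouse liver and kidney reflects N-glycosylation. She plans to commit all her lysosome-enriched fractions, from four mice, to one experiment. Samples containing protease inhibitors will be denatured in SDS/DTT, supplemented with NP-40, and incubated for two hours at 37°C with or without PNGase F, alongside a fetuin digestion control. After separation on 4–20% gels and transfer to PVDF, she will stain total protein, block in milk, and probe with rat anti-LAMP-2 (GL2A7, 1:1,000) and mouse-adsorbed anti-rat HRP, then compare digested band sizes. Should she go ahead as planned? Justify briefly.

The inference requires that PNGase F strips LAMP-2 in both tissues, that the gel resolves the products, and that the antibody then shows where they ran. Digestion is well provided for. SDS and DTT expose the glycosylation sites, NP-40 protects the enzyme from SDS, and mammalian N-glycans lack the core fucose linkage that blocks it. Cathepsins are plentiful in these fractions, but denaturation and inhibitors should restrain them, and the incubated enzyme-free lanes would reveal serious degradation.

Resolution is also adequate. LAMP-2 should fall from around 100 kDa to roughly 40–50 kDa, comfortably within a 4–20% gel. If the tissue bands converge, N-glycans explain the difference. If they stay apart after complete digestion, something else contributes, such as O-glycans on the hinge. Unequal abundance matters little because she is reading position.

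Detection is less secure. GL2A7 is a monoclonal antibody against a heavily glycosylated, disulfide-bonded protein, and nothing stated shows that it binds the reduced, fully deglycosylated form. Even a peptide epitope can be affected, since PNGase F converts each occupied asparagine to aspartate. If binding weakens, the digested lanes could be blank, or could show mainly a minority of molecules that retain some glycans, whose sizes she would mistake for those of the stripped protein. Fetuin would still shift and the total protein stain would still look normal, so neither control tests this. The antibody may well work, but failure would leave her with no fractions from any of the four mice.

She should therefore hold back the fractions until she has run one pilot, taking spare crude mouse liver and kidney lysate, or a small aliquot of her material, through the identical protocol with and without enzyme. A clear, compact band near the expected core size would justify proceeding exactly as planned. If it is missing, she should switch to an antibody against a LAMP-2 peptide free of glycosylation sites before using the rest.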